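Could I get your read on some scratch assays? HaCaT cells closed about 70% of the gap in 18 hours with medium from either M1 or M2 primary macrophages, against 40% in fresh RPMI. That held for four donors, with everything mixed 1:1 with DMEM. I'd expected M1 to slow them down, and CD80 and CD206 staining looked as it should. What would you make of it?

My best bet is a general effect of macrophage medium, independent of polarisation. Your staining can be right and M1 can still speed closure, since TNF, IL-6 and IL-8 can all encourage keratinocyte migration. Fresh RPMI alone can't separate four explanations:

- Both populations may release shared factors, such as EGFR ligands. Add medium from unpolarised (M0) macrophages, where similar closure would support a general effect.
- The media may differ in serum or leftover stimuli. Wash three times after polarising, collect for 24 hours in RPMI with 0.5 to 1% FBS, and incubate identical medium without cells as your control. If that also gives 70%, the medium is responsible.
- Washing after polarisation can discard the early M1 burst of TNF and IL-1β, making the media more alike. Save the first 24-hour supernatant to check the timing in your cells.
- Proliferation may be filling the gap. Pretreat with mitomycin C (5 to 10 µg/mL for two hours, then wash) and see whether the advantage survives.

I'd run cell-free, M0, M1 and M2 media on one plate, with and without mitomycin, using 10 ng/mL EGF as a positive control. Image at 6, 12 and 18 hours, and include 10% and 25% medium, since 50% could be saturating.

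Check TNF and IL-6 in both collections too, because CD80 can stay high after secretion fades. If either drops sharply, test the early media against the polarising agents alone, or add recombinant cytokines to fresh medium at the early concentrations. If they stay high and the groups still match, I'd report that both phenotypes promote closure.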